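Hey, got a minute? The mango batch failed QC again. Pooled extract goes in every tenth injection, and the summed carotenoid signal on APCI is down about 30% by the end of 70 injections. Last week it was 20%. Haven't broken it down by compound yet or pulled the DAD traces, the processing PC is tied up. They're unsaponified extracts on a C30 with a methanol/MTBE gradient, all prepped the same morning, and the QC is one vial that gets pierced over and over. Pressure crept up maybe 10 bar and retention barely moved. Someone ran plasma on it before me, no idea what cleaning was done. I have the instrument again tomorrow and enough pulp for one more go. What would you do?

My best bet is APCI source fouling from the unsaponified lipids, possibly on top of plasma residue. I'd save the pulp until you've tested that with existing extract.

First thing tomorrow, before cleaning, inject the old QC, an unpierced aliquot if available, and a fresh standard. Check DAD areas at 450 nm on the acquisition PC, including the failed batch's first and last QCs.

1. If DAD held while MS fell, suspect the source. Clean the corona needle, spray chamber and inlet, then check that the standard recovers.
2. If both fell and only the old QC is low, it degraded or precipitated. The most apolar esters may come out of solution in a chilled tray, so warm the vial to room temperature, mix and reinject. If it recovers, run the tray at 20 °C. If not, degradation is likelier, but cool the tray only if the late ester peaks hold steady. In both cases, use separate amber vials and 0.1% BHT. Evaporation alone would raise the signal.
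3. If MS stays low after cleaning, suspect lipids bleeding off the column. Flush longer or swap columns. The 10 bar alone isn't alarming.

Either way, replace the guard and flush to waste with 90% MTBE in methanol for 30 minutes. For the rerun, extend each final wash, divert the front and wash to waste, and condition with five QC injections. Randomise samples in blocks of about 25, with a fresh QC vial every fifth injection, and freeze spare extract at −80 °C.

If MS still drifts, quantify resolved peaks by DAD and apply QC drift correction per compound to the rest.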